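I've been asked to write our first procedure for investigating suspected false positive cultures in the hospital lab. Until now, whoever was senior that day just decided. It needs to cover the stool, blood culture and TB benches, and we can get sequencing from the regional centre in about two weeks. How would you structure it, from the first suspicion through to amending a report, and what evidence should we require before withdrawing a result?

Build it around one rule: a result stands until independent evidence shows it is wrong.

- On suspicion, log it, preserve specimens, isolates and media, and tell the clinician that day. Continue required notifications.
- Within two working days, review labels, batch neighbours, controls and reagent lots, then retest the original specimen and request another.
- For stools, check control strain handling. For blood, assess organism, positive sets and time to positivity. For TB, examine lone smear-negative positives processed beside strong positives.
- Sequence the isolate alongside its suspected source, without delaying treatment.
- Have a consultant microbiologist and quality lead classify it as confirmed, contaminated or unresolved.

Require a documented mix-up, or a plausible route plus corroboration, before withdrawal. Neither a sequence match nor a negative repeat suffices alone. For example, descendants of the Salmonella control ATCC 14028 cause real infections outside laboratories and can match your stock exactly. Amend visibly, retaining the original, and inform the clinician and public health.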